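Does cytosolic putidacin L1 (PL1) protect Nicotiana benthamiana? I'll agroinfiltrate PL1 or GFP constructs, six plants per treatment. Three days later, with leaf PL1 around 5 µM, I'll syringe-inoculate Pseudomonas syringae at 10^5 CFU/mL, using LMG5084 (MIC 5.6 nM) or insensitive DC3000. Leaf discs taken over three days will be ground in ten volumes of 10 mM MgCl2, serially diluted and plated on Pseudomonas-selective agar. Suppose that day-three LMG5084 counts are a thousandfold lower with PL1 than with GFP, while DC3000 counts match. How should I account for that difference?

Your bacteria live in the apoplast, while PL1 sits in the cytosol. Some may leak out during infection, but grinding certainly brings the two together. Ten volumes of buffer leaves roughly 500 nM PL1, about ninety times the MIC, and even the next tenfold dilution remains well above it. PL1 can bind cells in the homogenate and stay with them through dilution, so killing after harvest could plausibly account for much or all of a thousandfold drop. Matching DC3000 counts argue against a general plant defence response, but that strain would survive PL1 in either the leaf or the tube.

You therefore cannot yet call this protection. The difference probably includes substantial killing during extraction, and only a test can show how much real protection remains. Grind infected GFP discs with uninfected PL1 discs, compare them with infected GFP discs ground with uninfected GFP discs, and match your usual PL1 concentration and handling time. A deficit in samples taken immediately after inoculation would also point to this artefact. Then measure bacterial load without requiring survival in the extract, using Pseudomonas-specific qPCR on snap-frozen tissue, supported by symptom scoring. A difference that persists there would support protection in the leaf.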